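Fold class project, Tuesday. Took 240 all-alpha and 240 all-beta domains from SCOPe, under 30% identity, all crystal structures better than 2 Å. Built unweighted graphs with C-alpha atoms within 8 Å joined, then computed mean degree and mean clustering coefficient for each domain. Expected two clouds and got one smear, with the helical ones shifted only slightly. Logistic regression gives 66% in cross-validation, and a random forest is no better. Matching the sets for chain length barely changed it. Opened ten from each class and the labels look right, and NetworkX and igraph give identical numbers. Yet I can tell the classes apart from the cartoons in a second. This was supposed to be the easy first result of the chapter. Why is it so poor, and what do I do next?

The likeliest cause is the 8 Å cutoff, where both classes are full of triangles and your averages mainly measure packing density. Near 5.5 Å, helical contacts two and three residues apart still close triangles while sheets form few, so the same features should separate the classes. Your checks make a bug unlikely.

Sweep from 5.0 to 8.5 Å, in 0.1 Å steps below 6, keeping sequence neighbours. The window is narrow, and by 5.0 Å little beyond the backbone remains, so check where it lies for your domains. Rerun the logistic regression, choosing the cutoff on training data only and grouping cross-validation by SCOPe superfamily or fold, since relatives survive a 30% identity filter. Use DSSP helix and strand fractions as a benchmark, and inspect the contact maps of any misclassified domains.

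For less cutoff sensitivity, link only consecutive residues, hydrogen bonds (donor to acceptor within 3.8 Å), hydrophobic side-chain carbons (5.0 Å), salt bridges (6.0 Å) and disulfides (2.2 Å). Tune the hydrogen-bond cutoff first.

If overlap persists, try degree distributions and graphlet counts, or add chain order. In your 8 Å graphs, calculate the fractions of edges at sequence separations of 2, 3 to 4, 5 to 11, and 12 or more, dropping immediate neighbours. Use true sequence positions so that missing loops don't distort them. Plot the 3 to 4 fraction, high in helices, against the long-range fraction, high in sheets.

Either way, keep the smear as your first panel, beside each class's accuracy against cutoff.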